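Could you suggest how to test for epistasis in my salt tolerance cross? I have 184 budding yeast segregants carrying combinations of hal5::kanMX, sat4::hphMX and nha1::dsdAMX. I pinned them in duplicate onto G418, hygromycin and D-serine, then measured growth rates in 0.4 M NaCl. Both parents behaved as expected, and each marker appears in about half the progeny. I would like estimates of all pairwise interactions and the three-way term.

Before fitting anything, confirm NHA1 status by colony PCR in all 184 stocks used for the salt assay. D-serine scores can be much less reliable than antibiotic scores, and your checks could miss that. Duplicates repeat systematic mistakes, parents cover only two backgrounds, and opposite errors cancel in marker counts. Randomly miscalling one strain in ten would shrink every NHA1 term by about a fifth, while fitness-dependent mistakes could invent epistasis.

1. Mix a flanking primer with one inside dsdAMX and one inside NHA1, positioned to give different product sizes. Run both parents and a water blank.
2. Repeat failed reactions. For double bands, restreak and check ploidy.
3. Test HAL5 and SAT4 by PCR in about 30 strains covering all classes, extending to everyone at any locus with a confirmed error.
4. Retest plate and PCR conflicts from single colonies, keeping both records.
5. Leave unresolved genotypes missing, recheck segregation, and fit your interactions.

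Evidence on how often these plates fail is limited, so calculate your own disagreement rate before relying on them again.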